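A fly embryologist would naturally assume that the breathless enhancer, a standard label for imaging airways, will also serve for sorting airway cells. But its reporter lights up several other tissues. The eye skips over them, whereas the sorter collects them, and their genes enter the "airway" profile.

An immunologist trained on mice likewise expects B cells to lack the surface protein CD4. In rat spleen, most B cells of the marginal zone carry it, so removing T cells through CD4 is expected to discard many of these too. Both labels reach beyond the cells for which they are known.

**Exercise.**

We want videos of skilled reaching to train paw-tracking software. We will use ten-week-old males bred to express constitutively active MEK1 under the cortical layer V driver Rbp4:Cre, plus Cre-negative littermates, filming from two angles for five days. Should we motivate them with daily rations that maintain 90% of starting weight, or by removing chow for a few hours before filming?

**Solution.** One gene's expression pattern decides which cells are altered, and every tissue sharing that pattern is altered too. Rbp4 corresponds to breathless or CD4, and layer V to the airways or T cells. The extra tissue, which analogy alone could not identify, is liver. Because the signal being activated regulates growth, the consequence goes beyond an impure sample, and no sorting gate can repair it. Treating these mice as healthy below the neck could cost animals as well as footage.

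Choose the brief fast. Rbp4:Cre recombines in liver, and these mutants have enlarged livers and can sicken and die under mild rationing, for reasons not established. The 90% rule may not protect them, since a heavy liver could conceal wasting.

Offer sucrose pellets in the home cage for at least a week, followed by two days of habituation and two of shaping. Remove chow for only 2-4 hours before one daily 5-minute session, starting with two hours, and feed both genotypes freely otherwise. Check body condition daily, and if illness appears, stop fasting and consult a veterinarian.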